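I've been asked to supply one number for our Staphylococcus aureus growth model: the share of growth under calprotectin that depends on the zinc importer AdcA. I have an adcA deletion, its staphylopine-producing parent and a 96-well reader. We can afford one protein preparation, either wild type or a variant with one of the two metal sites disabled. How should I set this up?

For a zinc importer, I'm tempted by the variant that binds only zinc. But that means removing one of a reagent's activities and assuming that everything else stays put. Whatever the lost activity held in check is let loose, and it may change which pathways a cell can use.

Here the disabled site would have held manganese and ferrous iron. Left free, these probably hinder zinc uptake by staphylopine, which binds several metals and ordinarily covers for missing AdcA. My mutant could then lag where native calprotectin would leave it level with its parent, and I'd give the modellers too large a number.

So the zinc-only variant is a different metal environment, and its halved zinc capacity doesn't make it a gentler test. I'll prepare wild-type protein. I'll start with 38% tryptic soy broth in buffer, about 2 mM calcium and 1 µM each of added manganese and zinc, with doses running from no inhibition to strong inhibition of the parent. For each strain, R will be blank-corrected density with protein divided by density without, and I'll supply 1 − R(mutant)/R(parent) for each dose.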